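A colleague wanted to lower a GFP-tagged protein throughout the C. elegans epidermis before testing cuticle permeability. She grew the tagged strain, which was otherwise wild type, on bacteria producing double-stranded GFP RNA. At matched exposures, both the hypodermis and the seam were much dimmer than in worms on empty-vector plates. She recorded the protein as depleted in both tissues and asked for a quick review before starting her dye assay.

Her reading is sound, and she should start the assay.

Assuming that both tissues are silenced becomes risky when the RNA is made inside just one of them. An intron-spaced hairpin expressed in the hypodermis can leave seam GFP visibly intact even though systemic RNAi works. That design calls for dpy-7syn1, since the native dpy-7 promoter has weak activity in dividing seam cells. Support for such sparing is limited and findings on spread differ among labs, so anyone relying on it should check reporters in both tissues.

Her RNA, however, came from the food. Ingested RNA is distributed from the gut and can reach both the hypodermis and the seam, so nothing depends on a hypodermal transgene supplying its neighbor. She has also seen the signal fall in each tissue.

She can stain treated and empty-vector worms at the same stage and compare dye uptake as usual. She should describe any difference as an effect of systemic knockdown, without assigning it to one tissue.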